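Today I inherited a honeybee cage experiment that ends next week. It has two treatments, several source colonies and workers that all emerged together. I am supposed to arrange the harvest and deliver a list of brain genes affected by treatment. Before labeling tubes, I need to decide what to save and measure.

Each brain profile will come from a bee maturing at her own pace. By day 8, some will resemble foragers, and an accidental surplus in either group could masquerade as my treatment effect. I will therefore save spare bees, weights, hypopharyngeal gland scores and unwashed abdomens. Clustering abdominal surface hydrocarbons with those of hive nurses and foragers will give me states before I commit any brains. I will balance those states, or sample randomly if treatment affects them. The gain from adjusting has not been directly tested, so I will compare fits including and omitting state.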